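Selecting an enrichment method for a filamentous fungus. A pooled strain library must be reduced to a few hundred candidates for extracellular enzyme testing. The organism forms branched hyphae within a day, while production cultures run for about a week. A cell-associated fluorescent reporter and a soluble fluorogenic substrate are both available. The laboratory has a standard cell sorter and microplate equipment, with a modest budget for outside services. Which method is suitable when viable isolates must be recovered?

I would sort young germlings on your own instrument using the cell-associated reporter, then test enzyme output in week-long microplate cultures. This recovers viable isolates cheaply, provided that the early signal predicts final yield.

Check that first by comparing germling fluorescence with day 7 activity in 20 to 30 strains, including known high and low producers. Germinate spores in inducing medium, sampling every two hours to find when signal appears but germ tubes are still only a few spore diameters long. Filter through 40 µm mesh, use a 100 or 130 µm nozzle, and collect the brightest 1 to 5% relative to size. Regrow, sporulate and sort again, depositing single germlings into wells. Use the soluble substrate on their supernatants, since its product would diffuse away from cells in a sorter.

Germlings can miss gains in glycosylation, protein degradation or metabolism, which may matter only once secretion is heavy. For such libraries, try inducing mycelium for about three days, then sorting and regenerating protoplasts in 1 M sorbitol, allowing for about a third surviving. Even a surface reporter can remain usable after wall digestion, but check in your fungus.

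If neither signal is predictive, screen directly in deep-well plates for up to a few thousand strains. For larger libraries, get a quote for large-particle sorting of microcolonies grown in gel beads, which allows a later reporter reading. Water-in-oil droplets suit early secretors, but hyphae tend to pierce them long before a week is up.

Carry some randomly picked isolates through the final assay, so you can see whether sorting helped.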